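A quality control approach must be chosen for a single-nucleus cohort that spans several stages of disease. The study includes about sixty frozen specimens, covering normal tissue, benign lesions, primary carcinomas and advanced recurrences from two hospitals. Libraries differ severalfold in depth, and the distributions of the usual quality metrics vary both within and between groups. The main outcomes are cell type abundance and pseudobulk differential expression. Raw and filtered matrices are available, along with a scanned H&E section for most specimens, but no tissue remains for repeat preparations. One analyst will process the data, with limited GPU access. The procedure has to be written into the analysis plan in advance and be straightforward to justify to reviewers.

I would prespecify adaptive count thresholds for each library, backed by lenient fixed limits. Uniform cutoffs would penalize shallow libraries and low-RNA cell types, distorting abundance.

- Call nuclei from the raw matrices with EmptyDrops at an FDR of 0.001.
- Remove nuclei more than three median absolute deviations below the library median for log UMIs or log genes, with a floor of 200 genes.
- Flag nuclei above 5% mitochondrial counts, but discard only those above 50%, a provisional ceiling. Tumor dying within the patient can yield high fractions, so strict filtering could selectively strip malignant cells from necrotic, advanced specimens.
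- Run scDblFinder and SoupX per library, since both work on CPUs. CellBender is worth the GPU time only if ambient contamination is severe.
- Remove clusters when low intronic fraction accompanies a lack of coherent markers, which protects unusual tumor populations. Subcluster flagged nuclei and keep groups with adequate counts and clear lineages, unless they track poor preparation rather than H&E necrosis.
- Exclude specimens by fixed criteria, blind to stage, such as fewer than 500 retained nuclei. Use H&E necrosis and cellularity as supporting evidence, since some sections are missing.
- Require at least 20 nuclei per specimen and cell type for pseudobulk, and include hospital in both outcome models.

Tabulate stage against hospital before finalizing the plan, because QC cannot repair confounding. Report losses by stage, hospital and cell type, and prespecify sensitivity analyses using fixed thresholds (including 5%, 10% and 20% mitochondrial cutoffs), uncorrected counts and depth-matched data. Conclusions that survive all three will be easy to defend.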